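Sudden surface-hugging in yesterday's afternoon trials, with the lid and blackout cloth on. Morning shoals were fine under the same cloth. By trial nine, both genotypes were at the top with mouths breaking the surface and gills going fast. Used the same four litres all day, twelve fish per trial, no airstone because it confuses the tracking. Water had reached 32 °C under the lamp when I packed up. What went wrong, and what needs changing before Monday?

Your fish were almost certainly short of oxygen, with heat stress on top. Warm water holds less oxygen while raising demand, and nine shoals had used the same covered, unaerated four litres. Ammonia and stress cues may have contributed.

Check those fish today and keep them in well-aerated system water at their usual temperature. Tell your facility's vet or welfare lead, urgently if any are still gasping or off balance.

For Monday, replace the water for every trial from an aerated reservoir at 27 to 28 °C, matched to the home tanks. About 50 litres covers ten trials, and you won't need an airstone during filming. Swap the lamp for an LED outside the cloth at similar brightness, and use a mesh lid or leave a shaded vent. Record temperature before and after each trial, aiming for less than 1 °C of drift. If you can borrow an oxygen meter, check that levels stay above 6 mg/L, and use more water or fewer fish if they don't. Stop any trial where fish gasp.

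Beforehand, run the covered rig without fish for several hours to confirm it stays cool. Exclude yesterday's afternoon trials, and plot the morning's depths against trial order, since the drift probably began before it was obvious. Repeat with fresh shoals if possible, or allow at least a week's recovery.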